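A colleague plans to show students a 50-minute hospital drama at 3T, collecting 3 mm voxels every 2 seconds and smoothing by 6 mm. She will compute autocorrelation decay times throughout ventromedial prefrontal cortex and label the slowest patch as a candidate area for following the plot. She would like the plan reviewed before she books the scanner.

The plan needs a check on signal quality before any patch is labelled. With this protocol, longer decay tends to accompany lower temporal signal-to-noise ratio (tSNR), so she cannot assume that noise only hides slow voxels. The picture varies from lab to lab, which makes her own data the test.

She should divide each voxel's mean before denoising by its temporal standard deviation, then plot decay time against that ratio for every student. If the plots are flat, her map stands. If they consistently slope down, she should regress decay on tSNR across the region and map the residuals alongside the original values.

Is that sure to recover the true timescales? No. The regression is workable, but it has not been shown to improve accuracy. Large, slow, real fluctuations would themselves lower tSNR, so adjustment could erase the very patch she wants. Given a negative slope, she should publish both maps and nominate only a patch that is slow in each.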